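Anyone preparing mouse intestine would expect the fastest harvest to be the safest. However, a quick scrape and freeze can ruin the transporter LAT4 for blotting, probably by exposing torn cells to digestive proteases. Thorough washing, followed by lifting off whole villi with cold EDTA, gives usable material.

Worm researchers meet a similar difficulty when they soften the cuticle with warm detergent and proteinase K. Plenty of RNA comes out, but it can be in pieces, probably cut by nucleases that were not yet disabled. Milling straight away in denaturing buffer keeps it whole.

Both preparations appear to open a window in which the specimen's enzymes can act on it.

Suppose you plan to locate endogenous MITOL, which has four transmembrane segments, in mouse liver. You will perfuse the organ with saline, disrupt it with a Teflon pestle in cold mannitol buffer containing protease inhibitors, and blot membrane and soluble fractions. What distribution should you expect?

The pestle opens the same kind of window. MITOL is the vulnerable molecule, and the likely agent is p97, an ATPase that extracts membrane proteins. Tagged MITOL can detach substantially during HeLa fractionation. For native liver protein this is only a suspicion, but do not count on a nearly exclusive pellet signal or read a soluble band as a pool in living tissue. Washing cannot remove p97, protease inhibitors cannot stop it, and denaturation would wreck the organelles, so proceed as follows.

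1. Homogenize matched portions quickly on ice with vehicle or 10 µM NMS-873, a p97 inhibitor. It gives usable cultured-cell fractions when combined with stepwise spins, but its separate benefit is undemonstrated.
2. Remove nuclei, then spin at 3,000 × g and 100,000 × g.
3. Blot equal tissue equivalents, checking that both pellets and the supernatant sum to the input.
4. Compare soluble shares. A drop with inhibitor suggests release after lysis. If there is none, titrate the dose and compare prompt with delayed spins.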